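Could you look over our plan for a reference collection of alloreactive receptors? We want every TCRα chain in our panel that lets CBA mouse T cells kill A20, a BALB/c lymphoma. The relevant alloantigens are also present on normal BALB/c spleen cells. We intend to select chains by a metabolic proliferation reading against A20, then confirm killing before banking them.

Add BALB/c splenocytes as a second stimulator. For C57BL/6 T cells against P815, selecting on tumor alone loses about half of the killers, and splenocytes of the tumor's haplotype recover those chains. Your strain and tumor may share the problem, although that remains to be shown.

Run A20 and splenocyte assays side by side, since splenocytes can miss killers too. Advance anything significantly above its own background and the untransduced and vector-only responses in either assay. Bank the chains that then kill A20 above controls and spare a syngeneic tumor.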